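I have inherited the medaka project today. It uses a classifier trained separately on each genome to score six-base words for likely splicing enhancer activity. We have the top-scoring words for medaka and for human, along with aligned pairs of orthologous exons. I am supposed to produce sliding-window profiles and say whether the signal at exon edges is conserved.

Separate training means that a profile difference could come entirely from the predictions, and pairing exons will not remove it. I'll first check whether either word set is C-rich and A-poor relative to verified enhancers. Next I'll calculate each amino acid's frequency slope over codons 2–34 from the edge, then rank-correlate those slopes with codon enrichment among the words. I want a negative sign. If the species' slopes match but medaka's words have odd composition and a positive sign, I'll profile both with one common set, once it passes the same check.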